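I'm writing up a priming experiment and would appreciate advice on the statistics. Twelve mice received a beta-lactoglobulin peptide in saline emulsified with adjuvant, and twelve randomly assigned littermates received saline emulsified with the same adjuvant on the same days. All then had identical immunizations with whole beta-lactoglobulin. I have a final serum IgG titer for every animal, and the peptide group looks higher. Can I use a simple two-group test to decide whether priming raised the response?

Yes. A higher titer is ambiguous when the comparison animals were primed with an unrelated peptide, because that peptide can itself depress the later antibody response. Your comparison mice received only saline and adjuvant, so they already provide the peptide-free baseline.

Take log10 of each titer and run Welch's t test. Subtract the comparison mean from the peptide mean, then raise 10 to that difference and to its 95% confidence limits. If the resulting fold-change interval lies wholly above 1, report that priming increased the response.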